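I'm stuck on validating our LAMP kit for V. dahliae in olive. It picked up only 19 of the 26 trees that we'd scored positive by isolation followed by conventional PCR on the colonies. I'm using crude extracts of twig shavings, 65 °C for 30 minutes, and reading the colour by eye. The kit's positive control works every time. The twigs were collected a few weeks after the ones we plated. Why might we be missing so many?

My first suspect is the sampling. V. dahliae is patchy in olive and can decline within weeks, particularly in hot weather, so the later twigs may have held little or none. Your 19 of 26 (73%) therefore measures sampling differences as well as kit performance. Next comes the crude extract, since olive phenolics inhibit amplification and shavings release little DNA. Third, 30 minutes may be too short for weak samples, and tinted or acidic extracts can obscure the colour change. The kit control tests none of these.

Start with the seven missed extracts and a few detected ones. Run each neat and diluted 1:10, with and without a spike of V. dahliae DNA at about ten times the detection limit, alongside the same spike in water. If the spike fails in neat extract, or dilution turns a sample positive, you have inhibition. Dilute routinely or clean up with PVPP or a spin column.

If the spike works, there is probably too little target. Grind the remaining wood finely, purify the DNA with a plant kit or CTAB, and test by both LAMP and qPCR, or your conventional PCR, though its negatives mean less. If LAMP now works, crude extraction is the weak step. If both are negative, sampling is the likely cause. If only PCR is positive, suspect the kit's sensitivity.

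Test DNA from the missed trees' isolates to confirm that the kit recognises them. If any fail, sequence their ITS and compare with trusted references before counting them as misses. If your colony PCR uses Df/Dr, it may also amplify the lookalike Gibellulopsis nigrescens, so the odd tree could have been wrongly scored positive.

In the same runs, photograph the closed tubes against white at 30, 45 and 60 minutes and have someone score them blind. Accept a longer time only if water and healthy olive controls stay negative.

For the validation itself, take four to six living, symptomatic twigs per tree, ideally in spring, and split each between plating and LAMP on the same day. Include healthy trees, confirm the isolates by sequencing, and freeze spare shavings to resolve disagreements. If crude extracts still miss too many, use the kit as a screen and retest negatives with purified DNA.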